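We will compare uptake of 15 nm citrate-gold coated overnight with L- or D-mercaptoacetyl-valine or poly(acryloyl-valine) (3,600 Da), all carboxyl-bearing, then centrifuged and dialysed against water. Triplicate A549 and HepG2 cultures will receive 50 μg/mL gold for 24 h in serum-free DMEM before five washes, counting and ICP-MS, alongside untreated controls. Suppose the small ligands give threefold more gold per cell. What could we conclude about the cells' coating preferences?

Your comparison assumes that the cells meet equally dispersed particles with each coating, so consider what happens on moving from water into DMEM. Mercaptoacetyl-valine forms a layer under roughly 1 nm thick and stabilises gold mainly by charge. DMEM has about 0.15 M salt, which screens that charge within about 0.8 nm, plus calcium and magnesium that can bridge carboxylates. There is no serum protein to provide a protective coat. The 3,600 Da polymer adds a steric barrier of a few nanometres and is much more likely to stay dispersed.

At 50 µg/mL you have roughly 1.5 × 10¹² particles per mL, each colliding several times a second. Even if only one collision in a thousand sticks, aggregation starts within minutes. A single 15 nm particle settles only about 0.3 mm a day while diffusing a few millimetres, so it stays spread through the medium. A loose cluster several hundred nanometres across can settle at roughly a millimetre an hour, crossing the medium well within your 24 hours.

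Much of the small-ligand dose could therefore land on the cells. For scale, 1 pg per cell in 200,000 cells is only 0.4% of a 1 mL dose, so retaining another 1% as sediment would more than triple the reading. Five washes won't reliably remove adherent clumps, and ICP-MS cannot distinguish them from internalised gold. Untreated controls reveal neither effect.

You could conclude that the small-ligand preparations leave three times more gold associated with cells, but not that the cells prefer those coatings. Aggregation and settling are the likelier explanation, even if both lines agree. Check all four preparations in DMEM at 37 °C over 24 hours by light scattering and UV-visible spectra, watching for a red-to-blue shift or sediment. Then compare uptake under conditions that keep them all dispersed, removing surface gold with a mild iodine/iodide etch.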